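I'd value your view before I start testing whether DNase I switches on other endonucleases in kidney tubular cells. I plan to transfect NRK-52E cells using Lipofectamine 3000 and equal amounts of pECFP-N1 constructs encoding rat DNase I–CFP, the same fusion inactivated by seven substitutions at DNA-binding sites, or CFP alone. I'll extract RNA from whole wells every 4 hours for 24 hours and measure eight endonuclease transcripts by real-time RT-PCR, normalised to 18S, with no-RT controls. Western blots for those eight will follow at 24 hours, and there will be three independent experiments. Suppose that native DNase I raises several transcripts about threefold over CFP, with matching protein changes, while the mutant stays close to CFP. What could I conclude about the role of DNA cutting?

You could conclude that DNase I raises expression of those endonucleases, most likely by cutting DNA. CFP alone covers the lipid and plasmid, and the mutant covers making nearly the same protein, provided its cyan signal shows a similar amount and location.

I do wonder whether binding alone could be responsible, since your substitutions remove binding along with cutting. But DNase I would then have to regulate particular genes by sitting on them, and it binds briefly, has little sequence specificity and has no transcriptional activation domain. Cleavage is much the likelier explanation.

The threefold rise is believable too. Untransfected cells in a whole well would tend to dilute it, and matching protein changes make an 18S normalisation artefact unlikely.

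So I'd go ahead, and describe that result as induction requiring active DNase I, consistent with a response to DNA breaks. The route from breaks to transcripts could well be general damage signalling, and I'd write "increases expression" for "switches on", since abundance is what you're measuring.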